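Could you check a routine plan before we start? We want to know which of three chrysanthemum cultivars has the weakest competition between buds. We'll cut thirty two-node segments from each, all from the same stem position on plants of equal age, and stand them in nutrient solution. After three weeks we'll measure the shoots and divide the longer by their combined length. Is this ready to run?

Most people would ask about bud age, but taking the same nodes from equally old plants covers that.

What stops me is the three weeks in which nobody looks. A living system can move far from its starting state and come back between observations. When a dye is used to mark resident macrophages in mouse lungs, for instance, other immune cells briefly acquire it during allergen exposure, possibly by eating marked cells. Checks at the beginning and end miss the episode.

Your shoots could likewise start equal, diverge and finish equal. In certain Arabidopsis lines the leading branch stops, and the bud it was suppressing catches up. Lengths of 45 and 3 mm would score 0.94, but once the second reaches 38 mm they score 0.54. I don't know whether your cultivars do this. If one does, you could rank a strong competitor as your weakest.

A low score means weak competition only when the shoots grew together, so add daily measurements of both buds before you run this. Plot upper against lower length for each segment, connecting the days. Simultaneous growth should follow the diagonal, whereas a handover should follow one axis and then turn sharply. Where you see a turn, check against time whether the second shoot started only as the first slowed. If there are no handovers, use your three-week ranking.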